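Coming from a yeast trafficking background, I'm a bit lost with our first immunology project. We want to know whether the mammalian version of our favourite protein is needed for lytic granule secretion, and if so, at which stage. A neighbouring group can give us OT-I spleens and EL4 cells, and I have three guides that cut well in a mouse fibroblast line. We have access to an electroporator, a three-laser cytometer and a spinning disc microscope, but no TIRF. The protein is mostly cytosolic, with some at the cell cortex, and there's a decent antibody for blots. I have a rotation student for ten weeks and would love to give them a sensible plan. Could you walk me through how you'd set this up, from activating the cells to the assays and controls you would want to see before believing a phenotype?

I'd knock it out with Cas9 RNPs in activated OT-I cells, test degranulation, killing and adhesion, then locate the block by imaging. You don't need TIRF.

- On day 0, stimulate splenocytes with 10 nM OVA 257-264 peptide. Wash on day 2, then split daily to 0.5 million/ml in complete RPMI with 50 µM mercaptoethanol and 100 U/ml IL-2.
- On day 2 or 3, electroporate each guide separately, using a primary mouse T cell programme. Include non-targeting and Rab27a or Unc13d controls. Blot and assay on days 6 to 8.
- Measure degranulation against EL4s pulsed with 0.01 to 100 nM peptide, at 1:1 for three hours with CD107a antibody present throughout. Measure four-hour killing by flow at 0.3:1 to 10:1. Include unpulsed targets in both.
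- Check viability, granzyme B content and CD69 induction. Rescue by PMA/ionomycin suggests an upstream signalling defect. No rescue could still mean poor adhesion, since strong degranulation can need integrin contact despite the drugs. This varies between systems, so check drugs with and without targets and LFA-1 blockade.
- Count conjugates by flow, as a fraction of all T cells. Fix conjugates at 20 minutes and stain actin, gamma-tubulin and granzyme B. Score actin clearance, centrosome polarisation and granule clustering. Normal polarisation without degranulation points to docking, priming or fusion, provided conjugation and adhesion to ICAM-1 are normal too.

Allow two weeks for setup, four for function and four for imaging. I'd believe a phenotype seen with two guides in three mice, ideally with guide-resistant rescue later. Start a fresh spleen weekly, and blot on the assay day, because stable proteins linger after editing.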